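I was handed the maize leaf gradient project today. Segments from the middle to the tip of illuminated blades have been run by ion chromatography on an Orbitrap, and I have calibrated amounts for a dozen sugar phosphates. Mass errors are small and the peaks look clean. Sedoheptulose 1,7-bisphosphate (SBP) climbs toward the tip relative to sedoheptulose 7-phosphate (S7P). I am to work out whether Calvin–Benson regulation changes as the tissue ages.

Writing "SBPase becomes restrictive with age" now would credit the whole SBP peak to photosynthesis, when in maize most of it may never take up fresh carbon. Accurate mass doesn't rescue me. An inactive pool is the same molecule, a coeluting isomer has the same mass, and standards would flag neither.

So I need blades fed ambient-level ¹³CO₂ in humid air, at growth light and temperature, and clamped unshaded between ten seconds and an hour, plus unfed controls. I'll sample every position, since I have no evidence that the inactive share is constant along a leaf.

After correcting isotopologues for natural abundance, I'll see whether SBP levels off below S7P and the other intermediates. If it does, I'll take f as one minus the fully unlabelled fraction at the plateau, and plot (SBP × f_SBP)/(S7P × f_S7P) alongside the original. That assumes active molecules all get replaced and the others stay unlabelled.

Today I can rerun the profiles with SBP dropped. Any age pattern that remains is worth pursuing, but the ratio stays marked as unvalidated.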